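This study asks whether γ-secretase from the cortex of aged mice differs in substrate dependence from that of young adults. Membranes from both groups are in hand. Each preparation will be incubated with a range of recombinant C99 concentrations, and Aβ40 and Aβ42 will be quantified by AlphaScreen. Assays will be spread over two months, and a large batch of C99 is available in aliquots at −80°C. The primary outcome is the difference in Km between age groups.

**Substrate.** C99 will be purified anew for every run and used immediately after elution, neutralization and quantification. Each run will include both ages side by side. Although a single frozen batch appears more consistent, storage, especially beyond a week, can produce scatter, lags or steps at low substrate while sparing the plateau. Freezer time could therefore obscure or mimic an age effect. This concern rests on qualitative observations from one laboratory, and no safe storage period is established.

**Reactions.** During purification, membranes will be solubilized in newly prepared 1% CHAPSO, diluted, and held at 37°C for two to three hours. Reactions will contain 0.25% CHAPSO. A time course in cortical material will set the incubation, allowing for lags of about 10 minutes for Aβ40 and 30 for Aβ42. Samples will be read without delay.

**Calibration.** To limit competition for the N-terminal antibody, samples will be diluted to under 5 nM C99, with equal C99 in the standards. Where this would take Aβ beneath the linear range of approximately 0.25–20 nM, we will dilute less and match the standards accordingly.

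**Acceptance.** Reactions from both groups, particularly those at low substrate, will be serially diluted. We will accept only ranges in which calculated concentration multiplied by dilution factor is constant within replicate error. Linear synthetic standards will not suffice, because they do not reproduce the suspected bridging of beads by aggregated product. A run with no passing range will be repeated with new C99.

**Estimation.** Accepted rates will be fitted to v = Vmax[S]/(Km + [S]) for each animal. Apparent Km will be reported separately for each product, since the Aβ40 share declines with rising substrate. Ages will be compared with run as a blocking factor. Cooperativity will be considered only if lags or steps recur with fresh substrate.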